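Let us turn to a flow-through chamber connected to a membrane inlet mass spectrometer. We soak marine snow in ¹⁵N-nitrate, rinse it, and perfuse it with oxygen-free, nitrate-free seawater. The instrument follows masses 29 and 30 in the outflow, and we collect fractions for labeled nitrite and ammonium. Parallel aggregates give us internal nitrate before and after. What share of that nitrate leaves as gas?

You may want to integrate the traces and divide by the nitrate lost. But ask what the cells contained before their soak. They already held ordinary nitrate, and the tracer merely joined it. With a store that is one-third to one-half labeled, your answer comes out two to three times too small, however good the spectrometer.

So sacrifice at least three rinsed samples as perfusion begins. Freeze and thaw them repeatedly, allow for nitrate in adhering water, and determine both ¹⁵N-nitrate and total nitrate. The first divided by the second is f.

Now integrate flow times excess concentration over time, counting mass 29 once and mass 30 twice. Divide by f, and then by the stored nitrate lost. That is your gas yield. Apply the same divisors to labeled nitrite and ammonium, and add all three before you speak of a missing sink.

We are assuming a steady f, so verify that the inflow supplies no nitrate. If your total significantly exceeds 100% once you include the uncertainty in f, revisit that assumption and your measurements.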